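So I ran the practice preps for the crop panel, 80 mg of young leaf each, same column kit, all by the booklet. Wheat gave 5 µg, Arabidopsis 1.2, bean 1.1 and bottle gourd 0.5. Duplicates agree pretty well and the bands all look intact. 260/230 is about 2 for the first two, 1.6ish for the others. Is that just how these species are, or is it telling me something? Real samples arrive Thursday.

It's probably a bit of both. Wheat's huge genome gives it much more DNA per cell, and 1.2 µg is normal for Arabidopsis. Bean and especially gourd look low for young leaf, and their lower 260/230 suggests polysaccharides or phenolics interfering with recovery. That ratio is unreliable in dilute samples, though, and residual wash salts also lower it.

Before Thursday, I'd do this:

1. Measure the preps by Qubit, if you haven't. If they meet your assay's requirements, carry on. For ordinary PCR, they should already be fine.
2. Otherwise, repeat bean and gourd with 40 and 80 mg of the youngest leaves, keeping buffer volumes unchanged. Similar or greater yield from half the tissue means you were overloading the prep, so use 40 mg.
3. If your kit lyses with CTAB, like Norgen's (check the safety data sheet), also lyse 80 mg of the same powders at about 25°C for ten minutes. Heating can lower yield, possibly by dissolving polysaccharides that hinder column binding. This varies with species and kit, so switch only if Qubit yields improve. Keep 65°C for wheat, Arabidopsis and SDS-based kits.
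4. If neither helps, elute twice with buffer at 65°C, standing five minutes each time, and pool preps if needed. An extra wash helps with salt.
5. If they still fall short, use CTAB with 1 to 2% PVP and a chloroform extraction for those two species.

Try your downstream assay on the practice DNA if time allows, and freeze spare leaf from every real sample so that repeats are easy.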